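A week after surgery, a zebrafish heart treated with a regeneration-blocking inhibitor contains extra cells rich in smooth muscle actin. Experience with mammals suggests activated fibroblasts. They lack a fibroblast reporter, however, and may come from the heart lining.

At a larval zebrafish's tail wound, the reporter mpeg1:mCherry is taken to identify macrophages. It also colours some neutrophils, a different immune cell, which inflates the tally. Both labels gather a wider membership than the name attached to them implies.

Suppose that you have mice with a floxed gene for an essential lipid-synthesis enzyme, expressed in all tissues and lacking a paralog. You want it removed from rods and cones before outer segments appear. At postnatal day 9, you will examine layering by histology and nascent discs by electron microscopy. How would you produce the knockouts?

You must pick one selector to define the cells, and whatever else it selects will enter your result.

| Selector | Intended cells | Also included | Risk |
|---|---|---|---|
| Actin stain | Fibroblasts | Unidentified cells | Wrong cells credited |
| Red reporter | Macrophages | Neutrophils | Recruitment overstated |
| 12-kb Crx-Cre | Photoreceptors | Pigment epithelium, parts of brain | Photoreceptor requirement overstated |

The last row differs because the extra cells lose a gene, so rescoring cannot rescue the experiment.

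Which driver to choose is something you have to know. Loss of both cytosolic HSP90 paralogs through the 12-kb line causes systemic disease and retinal whorls, the whorls probably arising from epithelial deletion. Through the 219-kb BAC-Crx-Cre, it prevents outer segment formation but leaves growth and layering normal. Suspect a similar risk for your enzyme.

- Obtain BAC-Crx-Cre, and check that a tdTomato cross labels photoreceptors but not pigment epithelium.
- Mate Cre-positive flox/+ mice to flox/flox mice. With unlinked loci, a quarter of pups are knockouts and a quarter are Cre-negative flox/flox controls.
- Confirm protein loss on sections before interpreting day 9 anatomy.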